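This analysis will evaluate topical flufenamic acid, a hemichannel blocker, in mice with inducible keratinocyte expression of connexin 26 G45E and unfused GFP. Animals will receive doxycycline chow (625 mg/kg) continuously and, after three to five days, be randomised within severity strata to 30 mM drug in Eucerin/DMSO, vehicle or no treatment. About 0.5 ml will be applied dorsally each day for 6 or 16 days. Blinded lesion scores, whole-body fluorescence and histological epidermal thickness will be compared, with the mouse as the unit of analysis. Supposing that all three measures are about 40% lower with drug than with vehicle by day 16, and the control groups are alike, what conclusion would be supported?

The result would support the conclusion that topical flufenamic acid substantially, though incompletely, reduces the skin disease caused by connexin 26 G45E in this model. This would be consistent with hemichannel blockade, although these endpoints do not measure channel activity directly.

The primary comparison will be drug against vehicle at day 16. Similar outcomes in vehicle-treated and untreated mice would indicate that Eucerin, DMSO and daily handling contribute little. Stratified randomisation makes unequal starting severity an unlikely explanation, and blinding protects the lesion scores. Each difference will be reported with its confidence interval, accounting for severity stratum, and the day 6 results will show how early the benefit appears.

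Because GFP is induced together with the connexin, lower fluorescence could raise the question of whether the drug simply turns off the transgene. That would require it to cut doxycycline exposure substantially or inhibit the transactivator. Doxycycline is supplied continuously at a high inducing dose, and neither effect is expected from the pharmacology of flufenamic acid. Fluorescence also depends on how much expressing tissue is present. An epidermis that is 40% thinner should give roughly 40% less signal with unchanged expression per cell, whereas appreciable silencing on top of that thinning should make fluorescence fall further than thickness. The matching reductions therefore give no reason to invoke transgene shutdown.

Fluorescence will accordingly be read as a measure of affected epidermal mass, in agreement with the histology, rather than as independent evidence about mechanism. Lesion scores will show whether the structural improvement is also visible on the animal.

The report will state that daily treatment, begun after induction, reduced lesion severity and epidermal thickness by about 40% relative to vehicle over 16 days, despite continued doxycycline.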